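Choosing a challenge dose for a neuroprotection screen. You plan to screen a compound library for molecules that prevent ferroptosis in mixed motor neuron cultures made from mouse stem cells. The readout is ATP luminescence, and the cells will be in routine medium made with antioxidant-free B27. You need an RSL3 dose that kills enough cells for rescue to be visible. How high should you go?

Check for β-mercaptoethanol (BME) before choosing a dose. It shields these cultures from RSL3 even with antioxidant-free B27, which can leave your compounds nothing to rescue. Not every lab gets the same result, so titrate RSL3 on one batch with and without BME for 24 hours, halving from 2 µM to below 1 nM. Exchange the medium completely and prepare dilutions in the matching medium. If BME blunts killing and 1 µM ferrostatin-1 rescues the BME-free cells, screen without BME and take your dose from that curve.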